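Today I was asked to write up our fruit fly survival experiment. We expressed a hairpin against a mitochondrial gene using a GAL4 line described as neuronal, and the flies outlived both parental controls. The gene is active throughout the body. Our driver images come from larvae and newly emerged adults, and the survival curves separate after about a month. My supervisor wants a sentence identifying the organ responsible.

I only know where this driver works in youth. In worms, "neuronal" *rab-3* transgenes can start expressing in the gut around adult day 5. That proves nothing about flies, but it shows that specificity can change with age, and neither parental control would reveal it. I will cross our driver to a reporter and image young, middle-aged and old flies against age-matched reporter-only controls. Because faint expression can still silence, I will also measure knockdown in aged heads, guts and fat body. Until then, my sentence credits driver-expressing cells and leaves the organ open.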